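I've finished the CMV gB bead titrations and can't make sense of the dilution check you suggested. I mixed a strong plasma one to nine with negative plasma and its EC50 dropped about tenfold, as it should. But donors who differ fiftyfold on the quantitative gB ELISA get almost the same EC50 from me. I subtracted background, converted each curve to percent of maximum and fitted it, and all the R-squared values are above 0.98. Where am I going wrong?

The likely culprit is converting each curve to percent of its own maximum. On beads, donors can plateau at very different heights yet have similar midpoints, and EC50 ignores height even if you fit unnormalized data with a free top. Diluting one plasma just slides the same curve sideways, so my check could pass without exposing this.

Overlay the background-subtracted MFI curves without normalizing. If the low ELISA donors level off lower, use area under the curve over the same log-dilution range, without forcing a shared top. The signal at about 1:100 may rank donors equally well, even near their plateaus, unless strong samples converge on one ceiling. Check both against the ELISA by Spearman correlation, but don't assume that signal is proportional to concentration. You shouldn't need a new run.

If the raw curves also overlap, test beads without antigen for nonspecific binding, then check that both assays use comparable gB and detect the same isotype.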